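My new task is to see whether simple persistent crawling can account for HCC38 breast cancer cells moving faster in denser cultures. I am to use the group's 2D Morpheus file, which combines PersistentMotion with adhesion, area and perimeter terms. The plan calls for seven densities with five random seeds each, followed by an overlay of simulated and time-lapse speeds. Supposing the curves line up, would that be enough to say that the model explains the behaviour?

I should run all seven densities twice, once as supplied and once with ConnectivityConstraint as the only change. Unconstrained PersistentMotion in 2D speeds up with crowding, while the constrained version slows down. A good overlay from the supplied file could therefore rest entirely on a simulation setting. I also need a single-cell run to confirm that constrained cells can still migrate.

Both sets get identical treatment. I will cut the equilibration period and take speeds over 50 Monte Carlo steps. For the persistence time τp, I will fit φ·exp(−τ/τp) to the directional autocorrelation at lags τ above zero, inspecting each fit.

Persistence matters because HCC38 cells gain it along with speed, and the unconstrained model gains only speed. Adding the constraint will not produce a match either. For that, I will turn to a pseudopod model with both pulling and tip adhesion, which qualitatively reproduces both increases with suitable parameters.

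For the present file, I will retain the speed-up only if it outlasts the constraint, and otherwise write it up as connectivity-dependent.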